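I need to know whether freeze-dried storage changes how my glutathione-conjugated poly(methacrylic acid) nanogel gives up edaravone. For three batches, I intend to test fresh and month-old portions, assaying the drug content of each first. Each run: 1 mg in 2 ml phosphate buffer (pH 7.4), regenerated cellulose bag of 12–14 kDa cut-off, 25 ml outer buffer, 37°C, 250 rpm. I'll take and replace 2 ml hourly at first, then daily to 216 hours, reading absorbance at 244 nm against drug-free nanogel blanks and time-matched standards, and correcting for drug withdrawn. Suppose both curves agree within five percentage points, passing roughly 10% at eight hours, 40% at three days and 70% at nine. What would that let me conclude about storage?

You could conclude that a month of freeze-dried storage, under your storage conditions, did not change edaravone release by more than about five percentage points over nine days in this assay, provided the agreement holds across the three batches.

Matching curves would mean little if the bag set the pace, since it could hide a difference between the samples. However, edaravone is only 174 Da, far below the 12–14 kDa cut-off, and free drug should leave a stirred 2 ml bag with a half-time of roughly an hour or two. Your curves reach only 10% at eight hours and take about four days to reach half. The membrane therefore adds a brief lag, while the nanogel controls the rate. A storage-induced burst or appreciable slowing would have shown through.

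Assaying each portion first puts the curves on the correct starting content, and the blanks, time-matched standards and withdrawal correction keep the readings comparable. The fresh and month-old nanogels can be reported as having equivalent release profiles at pH 7.4 and 37°C.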